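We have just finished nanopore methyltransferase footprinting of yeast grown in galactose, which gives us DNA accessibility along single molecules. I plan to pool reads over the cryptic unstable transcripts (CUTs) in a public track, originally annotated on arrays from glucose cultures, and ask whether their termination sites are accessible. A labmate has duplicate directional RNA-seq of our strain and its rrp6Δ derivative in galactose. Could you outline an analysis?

Your labmate's data should come first. Single-molecule resolution cannot tell you whether a locus produces a CUT. If some track entries are really stable transcripts with open 3′ ends, pooling will make CUT ends look accessible, however accurate the footprints are.

1. Convert the RNA data to strand-specific coverage per ten million mapped reads, and average each pair of duplicates.

2. Form the per-base ratio (rrp6Δ + 1)/(parent + 1). Mark an entry as confirmed if it shows a sustained doubling or more. Save lists at slightly looser and stricter thresholds too.

3. Preferably, derive galactose CUTs directly by fitting a hidden Markov model that favours long runs to the ratio. Filter out snoRNAs, snRNAs, rRNAs and genotype artefacts. Bridge same-strand gaps up to 450 bp unless RT-PCR suggests otherwise. Reject calls shorter than 100 nucleotides or within the weakest third of nonzero mutant coverage. Link calls to the track where they share at least 25% of either length.

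4. Plot fold change against coverage for confirmed and unconfirmed loci. Those barely expressed in galactose stay undecided. Those well expressed but unresponsive lack the defining property, even though another decay pathway might act on them.

5. Pool accessibility three ways, over every entry, confirmed entries only and unconfirmed entries only. Use unscaled 500 bp windows at starts and ends, and add mRNA genes and stable noncoding loci.

6. Answer your question from the confirmed pool, checking it at each threshold. Openness found chiefly in the unconfirmed pool is not evidence about CUTs. If confirmed loci are open, inspect adjacent promoters and the methyltransferase's sequence bias.

Check the coordinates against independent end mapping, and repeat in a second background if practical. Because CUTs stop at variable positions, report a featureless profile as lacking a well-defined accessible 3′ region. There is little evidence to predict how much the split will matter with this assay, so show all three curves.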